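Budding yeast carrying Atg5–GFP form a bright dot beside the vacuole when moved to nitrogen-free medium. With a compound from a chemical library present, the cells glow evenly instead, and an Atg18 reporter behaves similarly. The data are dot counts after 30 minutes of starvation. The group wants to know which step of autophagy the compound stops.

Suppose M membrane-bound molecules are shared among n sites, and a site needs T molecules to outshine the cytoplasm. Dots appear only when M/n exceeds T. They vanish if M falls, but also if n rises, even while M grows. Counts therefore cannot distinguish failed recruitment from many tiny, stalled membranes, and M needs its own measurement.

Prepare fed, starved plus vehicle, and starved plus compound cultures exactly as for imaging. Lyse cold without detergent, clear debris, save some lysate, and spin at 137,000 × g for 20 minutes. Blot lysate, supernatant and pellet for Atg12–Atg5, Atg18, membrane-bound Dpm1 and soluble Pgk1. Pellet signal scales with both binding and membrane recovery, so divide recovery out:

R = (target/Dpm1 in treated pellet) ÷ (target/Dpm1 in vehicle pellet).

With steady totals, R well below one supports impaired recruitment or retention. Otherwise, consult Atg8–PE on a 13% gel with 6 M urea, using an atg5 deletion to identify it. A fall suggests a block after binding, at or before lipidation. Persistence suggests an assembly defect sparing lipidation. Aggregates also pellet, so check by flotation.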